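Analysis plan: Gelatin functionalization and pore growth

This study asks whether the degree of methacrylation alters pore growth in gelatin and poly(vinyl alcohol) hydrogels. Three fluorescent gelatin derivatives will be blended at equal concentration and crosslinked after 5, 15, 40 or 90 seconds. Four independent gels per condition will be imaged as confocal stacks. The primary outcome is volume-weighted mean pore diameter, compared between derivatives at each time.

The primary analysis will treat matrix droplets enclosed in pores as pore space. Such droplets can arise during coarsening in a single formulation. Although correctly segmented, they shorten distances to the matrix and can halve an inscribed diameter, imitating an effect of methacrylation.

Pore interiors will be inspected in all conditions. After depth-intensity correction and segmentation, matrix connectivity will be determined in 3D, which preserves struts that look isolated in section. Components meeting the image boundary will be reviewed visually. Confirmed islands will be reassigned in a second mask and their volume fraction recorded. Phase fractions will come from the original.

Calibrated mean local thickness will be plotted against time for both masks. Differences that disappear on reassignment will be attributed to inclusions.

Because reassignment is justified geometrically but lacks validation, pores will also be measured manually between walls in stacks with and without droplets. Manual values will be reported, and identified, where droplets are inseparable from walls. If pores exceed the imaged depth, we will acquire deeper stacks or use in-plane widths throughout.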